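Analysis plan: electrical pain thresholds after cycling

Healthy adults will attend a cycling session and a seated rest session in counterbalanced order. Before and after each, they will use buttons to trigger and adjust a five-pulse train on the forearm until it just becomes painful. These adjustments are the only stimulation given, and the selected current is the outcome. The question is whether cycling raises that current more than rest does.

Each observation arises from a participant triggering, judging and adjusting a stimulus. Such settings can prove too painful when reused for computer-imposed trials mixed with stronger stimuli, and then need a downward correction. In this design, participants retain control of every train and no setting is carried into another task, so no correction will be applied. We will calculate the after-minus-before change in current for each session, compare cycling with rest within participants, and report the mean difference in self-set threshold with its 95% confidence interval.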